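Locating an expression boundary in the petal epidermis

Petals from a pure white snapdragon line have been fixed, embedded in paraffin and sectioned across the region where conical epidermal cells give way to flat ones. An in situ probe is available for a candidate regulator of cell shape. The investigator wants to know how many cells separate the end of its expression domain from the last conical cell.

A finished section shows probe signal plus whatever survives processing. Magenta and yellow pigments can survive embedding but disappear from dewaxing onwards, so comparisons with colour call for an earlier photograph in wax. These petals are white, however, and the reference is cell shape, which the walls preserve. Both boundaries therefore appear in one final image, and routine dewaxing and hybridization suffice. Number the epidermal cells from the conical side, calling the last labelled cell E and the last conical cell C. The offset is E − C, which should be scored across several flowers.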